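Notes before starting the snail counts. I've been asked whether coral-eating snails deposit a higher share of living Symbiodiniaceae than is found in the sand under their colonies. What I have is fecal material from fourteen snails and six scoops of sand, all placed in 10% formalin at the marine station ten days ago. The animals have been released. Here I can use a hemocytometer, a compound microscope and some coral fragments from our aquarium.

Do I need new snails? Probably not. The useful property of these algae is that, reportedly, their response to trypan blue outlasts 10% formalin. Cells living when preserved remain golden-brown, and previously dead ones stain. If I scored appearance instead, sand full of intact dead cells could look deceptively healthy.

I want to see this work myself, as the evidence is narrow. I'll isolate symbionts from an aquarium fragment, heat-kill half, and fix both lots plus a known blend. After storage comparable to the samples, the colors should distinguish the lots and recover the blend. Intactness is my fallback only if they don't.

For the real material, I'll homogenize for five seconds with the fumes contained, sieve at 120 µm and then 20 µm, and bring the filtrate to 0.16% dye for five minutes. Eight counts per tube will give me brown/(brown + blue), with each snail or scoop contributing one estimate. Sand with no symbionts gets no fraction. Whichever source comes out higher, I can't claim its cells would have divided.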